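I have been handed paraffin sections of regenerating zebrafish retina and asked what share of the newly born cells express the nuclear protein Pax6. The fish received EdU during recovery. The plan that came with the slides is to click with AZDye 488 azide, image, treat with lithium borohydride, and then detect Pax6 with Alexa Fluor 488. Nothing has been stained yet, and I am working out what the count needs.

Each round's picture will include any fluorescence left from earlier rounds. Clicked AZDye 488 can stay bright through repeated borohydride treatments, unlike Alexa Fluor 488 on antibodies, so my EdU nuclei could all masquerade as Pax6-positive. I will image Pax6 first, bleach, verify that green is dark, and only then click, since prior bleaching leaves the reaction working. Afterward, green belongs to EdU alone. The evidence is qualitative and from mouse paraffin sections, so I will also bleach and reimage a spare clicked retina section.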